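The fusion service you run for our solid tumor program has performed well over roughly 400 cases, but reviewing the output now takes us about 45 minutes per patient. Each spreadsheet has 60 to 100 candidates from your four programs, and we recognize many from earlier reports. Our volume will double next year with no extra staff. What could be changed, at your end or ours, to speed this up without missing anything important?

The biggest saving should come from using your 400 reviewed cases to stop showing you calls you've already dismissed. I'd make these changes in order:

1. At our end, merge the four programs' output into one row per event, collapsing reciprocal calls and alternative isoforms. Record which programs support each, and start by shortlisting those found by at least two.
2. Annotate each row with your verdicts and its previous frequency, counting patients where at least two programs agreed. Otherwise, one noisy program can make a real fusion look like a common artifact. Keep per-program frequencies to spot this. Known artifacts, read-throughs and normal tissue events move to a separate tab, matched by breakpoint. Frequency alone shouldn't demote anything, because real drivers recur too.
3. Rank the remainder. Known oncogenic fusions and plausible events in actionable genes come first, even with one caller or few reads, followed by well-supported novel events. Each should show reading frame, retained domains and read support.
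4. At your end, agree on the protected gene list, approve the artifact list, and record decisions in a dropdown so each review improves the next. Open the lower tiers when a case has no driver or its histology suggests a fusion.

The agreement threshold may need tuning. Before switching, we should build the rules on 300 cases and test them on the other 100, requiring every reported fusion to reach the shortlist, then run both formats together for a month. I'd aim for ten or fewer candidates and 15 minutes per patient, which would absorb the doubling.

To start, could you send us the final reported calls and any review notes?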